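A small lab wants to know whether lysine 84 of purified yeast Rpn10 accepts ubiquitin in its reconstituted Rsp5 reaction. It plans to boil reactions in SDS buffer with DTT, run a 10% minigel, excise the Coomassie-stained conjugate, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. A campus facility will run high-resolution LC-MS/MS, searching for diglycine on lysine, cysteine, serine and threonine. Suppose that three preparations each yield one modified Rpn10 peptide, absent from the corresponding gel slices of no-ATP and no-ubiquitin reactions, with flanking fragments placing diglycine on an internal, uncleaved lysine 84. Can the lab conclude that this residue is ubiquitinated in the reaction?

We start with what leaves diglycine on a lysine. Trypsin cuts ubiquitin after arginine 74, leaving its last two glycines attached to the acceptor and adding about 114.043 Da. NEDD8, its yeast counterpart Rub1, and ISG15 can leave the same remnant, but we have a purified system and a signal that requires added ubiquitin, so we can set them aside.

Could we have made that mass during preparation? Two carbamidomethyl groups on lysine have the same elemental composition as diglycine, so high resolution cannot distinguish them. That artefact is chiefly a problem with iodoacetamide, especially when heated, and we are using the much less reactive chloroacetamide after the boiling and the gel. The control slices may contain little Rpn10, so we shouldn't lean on them alone here. Still, stray alkylation is a poor explanation for the same single site appearing three times in a conjugate band, exactly where we expect a real ubiquitin remnant.

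Next we ask whether the modification could sit on a neighbouring residue. Boiling with DTT removes thioester-linked ubiquitin, and the search allows cysteine, serine and threonine, so it isn't forcing an assignment to lysine. The flanking fragments locate the mass on residue 84. The missed cleavage agrees, because trypsin generally won't cut at a lysine whose side chain is acylated. It also argues against diglycine moving there after digestion, since a free lysine would ordinarily have been cut.

Finally, we may have missed other modified peptides, and we haven't measured occupancy. Those limits would matter if we claimed that this was the only site, the preferred site or a site used in cells, but our question is just whether it accepts ubiquitin in this reaction.

We are left with very little risk of misassignment. The lab can proceed as planned and, given those results, conclude that lysine 84 is ubiquitinated in its Rsp5 reaction.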